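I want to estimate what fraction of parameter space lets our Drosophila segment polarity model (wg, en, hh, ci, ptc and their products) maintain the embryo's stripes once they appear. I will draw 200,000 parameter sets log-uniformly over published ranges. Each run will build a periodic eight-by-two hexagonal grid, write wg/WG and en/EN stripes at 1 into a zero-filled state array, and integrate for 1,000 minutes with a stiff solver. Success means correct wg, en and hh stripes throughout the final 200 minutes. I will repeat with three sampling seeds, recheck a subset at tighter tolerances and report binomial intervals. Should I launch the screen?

Sampling is not my weak point. Even if only one set in a thousand succeeds, 200,000 draws give about 200 successes and a relative standard error near 7%. Eight columns hold two four-cell repeats, so the periodic boundary fits the pattern. With half-lives of minutes to around a hundred minutes, 1,000 minutes should let most runs settle, and the tighter tolerances will expose numerical trouble.

The first hour concerns me more. Writing only wg/WG and en/EN into zeros means that ci, ptc, hh and all their products start absent, whereas an embryo with stripes already has them. My model must transcribe ci, translate it and build up PTC before it can make the CI repressor. Those steps take tens of minutes or longer, which is the same timescale on which the initial stripes decay. Wherever wg depends on CI, it could fade before its activator arrives. Meanwhile, WG signals to both neighbours, and without the repressor it could switch en on at the wrong side.

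Because the network is multistable, either transient can become permanent. A set that would hold the established pattern indefinitely could then be scored as a failure, and log-uniform draws of the half-lives will put many sets on each side of that race. I expect an underestimate, though I cannot tell how large. All three seeds and the tolerance check share the same start, so they would agree closely while measuring the ability to rebuild the network from two stripes.

I will change the initial state before launching. Alongside the existing stripes, I will put hh/HH in the en cells, ci and CI in the remaining cells, ptc/PTC in the cells flanking en, and the CI repressor in non-en cells, lowest in the wg stripe. Then I will run the screen as designed and report the fraction as maintenance from that stated pattern.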